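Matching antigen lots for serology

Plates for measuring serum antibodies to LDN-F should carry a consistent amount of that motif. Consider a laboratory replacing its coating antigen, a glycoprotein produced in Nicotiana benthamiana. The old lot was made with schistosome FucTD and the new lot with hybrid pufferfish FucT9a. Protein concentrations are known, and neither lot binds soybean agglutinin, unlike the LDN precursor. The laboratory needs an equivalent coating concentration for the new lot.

Coating equal protein would probably supply too little LDN-F. A negative lectin test suggests that little exposed LDN remains, but antennae with no GalNAc also test negative. FucTD places LDN-F on most glycans, while hybrid FucT9a makes less and leaves much fucosylated terminal GlcNAc. This difference is known from only one carrier and host, so each lot requires analysis.

Glycans are freed with PNGase A, labeled with anthranilic acid, and examined by negative-mode mass spectrometry before and after treatment with both β-N-acetylglucosaminidase and β-N-acetylhexosaminidase. The precursor should lose its antennae entirely. Both fucosylated products persist, so only mass separates them. With core xylose and fucose, single LDN-F lies at m/z 1860 and fucosylated GlcNAc at 1657.

The LDN-F share is its intensity over total glycan intensity after digestion, with fucosylated GlcNAc recorded separately. Assuming similar glycan occupancy and motifs per glycan:

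New concentration ≈ old concentration × old LDN-F share ÷ new LDN-F share.

This semiquantitative starting point needs confirmation by anti-LDN-F titration. Heavier coating also adds side product, so remaking the lot with FucTD may be preferable.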